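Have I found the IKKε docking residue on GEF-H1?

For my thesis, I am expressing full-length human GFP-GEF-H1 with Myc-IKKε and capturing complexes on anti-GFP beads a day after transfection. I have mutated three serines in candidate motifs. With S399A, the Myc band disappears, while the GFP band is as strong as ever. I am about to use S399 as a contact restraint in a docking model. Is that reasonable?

Reading a vanished band as a vanished contact is standard practice, but it overlooks mutations that turn the bait off. S399A increases phosphorylation at S886, the site that holds GEF-H1 inactive on microtubules. IKKε can bind again when S886 is also alanine, so S399 is not essential and your blot does not justify the restraint.

Check this for all three serines. Confirm your isoform's numbering, then run eight constructs side by side: wild type, S886A, your three singles, and each combined with S886A. Probe the bead eluates for GFP, Myc and phospho-S886, with S886A controlling antibody specificity. Divide the last two signals by GFP. Assess the singles relative to wild type and the doubles relative to S886A, whose baseline binding may be higher.

A rise in phospho-S886 together with rescue argues for regulation, while partial rescue leaves both explanations open. A serine needed on both backgrounds remains a contact candidate once misfolding is excluded.

The support for this mechanism is mainly qualitative and comes from overexpression. It does not explain why phosphorylation rises or locate the direct interface.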